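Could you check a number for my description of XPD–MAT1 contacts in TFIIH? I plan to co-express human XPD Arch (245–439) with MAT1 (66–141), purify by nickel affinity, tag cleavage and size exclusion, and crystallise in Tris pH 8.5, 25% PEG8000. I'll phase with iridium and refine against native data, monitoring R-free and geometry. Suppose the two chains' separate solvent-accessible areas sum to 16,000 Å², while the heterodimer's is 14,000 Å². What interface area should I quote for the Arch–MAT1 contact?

The subtraction gives 16,000 − 14,000 = 2,000 Å² of surface lost on association. That includes the patch buried on Arch and the facing patch on MAT1, so the conventional interface area, as PISA reports it, is half that. The two patches needn't be exactly equal, but their mean is 1,000 Å².

The sizes are sensible. Your fragments have 195 and 76 residues, roughly 22 and 9 kDa, and 14,000 Å² is reasonable for a somewhat elongated complex of that mass. At roughly 40 Å² per interface residue, about 25 residues on each side would contribute, which even the smaller fragment can supply.

One concern is that isolated fragments could pack differently in a crystal than in intact TFIIH. For that to matter, a lattice contact would have to displace the native one or be mistaken for it. Ordinary lattice contacts bury roughly 200–600 Å² per side, whereas yours is typical of a specific complex, although area alone isn't proof. The pair must also stay together through size exclusion, at perhaps tens of micromolar for an hour or so, which a weak packing contact would be unlikely to do. Since Arch is a folded domain and the known docking site for MAT1 in TFIIH, a different arrangement is unlikely. Small shifts at the truncated ends might change the area by roughly 100 Å² without changing your description.

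I would quote an interface area of about 1,000 Å² and state the convention: “The Arch–MAT1 interface covers approximately 1,000 Å², corresponding to 2,000 Å² of total buried solvent-accessible surface across both chains.” Give the program and probe radius, normally 1.4 Å, in the methods.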